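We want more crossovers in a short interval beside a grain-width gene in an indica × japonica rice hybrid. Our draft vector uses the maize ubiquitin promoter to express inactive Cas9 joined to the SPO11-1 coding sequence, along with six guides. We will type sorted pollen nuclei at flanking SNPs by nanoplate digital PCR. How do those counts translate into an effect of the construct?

A scored recombinant has three possible origins: natural crossing over at rate r, induced crossing over at rate s, and assay error at rate b.

The term s requires working SPO11-1. In rice, a cDNA fusion under this promoter can be in frame yet fail to restore mutant fertility, so expect s near zero from your draft. Substitute the genomic sequence with its introns, and confirm that it rescues homozygous spo11-1 nulls while dCas9 alone does not.

The test hybrid then gives T ≈ r + s + b, and a wild-type hybrid gives C ≈ r + b, each expressed as recombinants per genotyped nucleus. Because b, a few per thousand, can rival r, T/C is pulled toward one.

Pollen mixed from the two inbred parents contains no true recombinants, so running it alongside gives B ≈ b. Therefore:

Fold change = (r + s)/r ≈ (T − B)/(C − B).

Report both ratios, propagating error from all three counts. Evidence for stimulation is thin and varies among laboratories, so retest heterozygous progeny, including siblings with the fusion but no guides.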